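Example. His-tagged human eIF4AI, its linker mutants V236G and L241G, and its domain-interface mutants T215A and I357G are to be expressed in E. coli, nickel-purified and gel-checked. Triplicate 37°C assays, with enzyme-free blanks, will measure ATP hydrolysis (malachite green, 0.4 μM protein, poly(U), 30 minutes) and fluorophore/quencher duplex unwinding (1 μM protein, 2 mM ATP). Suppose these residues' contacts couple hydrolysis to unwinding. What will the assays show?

If this misled you despite clean blanks and gels, I would suspect an E. coli ATPase carried through the nickel step. At roughly one turnover per minute, your eIF4AI would release about 12 μM phosphate. That is measurable, but a 1% contaminant working a hundred times faster would match it and make a dead mutant look uncoupled. This is plausible in one preparation, though unlikely to raise all four mutants above a wild type purified alongside them. An identically purified, catalytically dead E183Q would reveal the background.

Glycine substitutions could also destabilise the protein at 37°C. However, unfolding would reduce both activities together, so it would not by itself imitate uncoupling.

If these contacts provide the coupling, expect the mutants to retain or increase ATP hydrolysis while unwinding less duplex per ATP than wild type. Absolute unwinding need not fall, since faster cycling could offset poorer efficiency, and the premise does not rank the four mutants. Compare initial unwinding rates divided by ATPase rates, normalised for protein and to wild type. Treat that ratio as a relative index, because the assays use different RNAs. A proportional loss of both activities would show only general impairment.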